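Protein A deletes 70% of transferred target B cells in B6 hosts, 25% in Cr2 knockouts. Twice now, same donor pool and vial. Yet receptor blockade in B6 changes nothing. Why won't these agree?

My best bet is that the knockouts lack something that depends on having CR1/2 throughout life, which acute blockade leaves intact. Circulating IgG is the first candidate: protein A must complex with it to delete B cells, and Cr2 knockouts can have an altered antibody pool. Subclasses support deletion very unequally, so normal total IgG wouldn't exclude this.

Next comes incomplete blockade. Clone 7G6 blocks ligand binding to CR2, 8C12 targets CR1, and 7E9 is a poor CR2 blocker. Check your clone, then confirm splenic occupancy at dosing and harvest by staining with the same clone, fluorescently labelled. The third possibility is a colony difference, such as residual 129 background or microbiota. Littermates address most of that, though not genes flanking Cr2.

I'd check occupancy first because it is quickest, then give both strains 1 mg of one batch of polyclonal human IgG intraperitoneally, 24 hours before transfer. Avoid monoclonals, which can make challenge fatal. Give protein A four hours after transfer and harvest at 72 hours. Compare with unsupplemented hosts of both strains, including vehicle controls for each group so that engraftment differences don't look like deletion. Save prebleeds for IgM, total IgG and subclasses, since rescue alone won't prove the knockouts' antibodies were abnormal.

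If the gap closes, host CR1/2 isn't required when suitable IgG is available, though a submaximal protein A dose might reveal a modest contribution. If it persists, try about 300 µl of pooled naive B6 serum, against knockout serum, a few hours before protein A to look for another soluble factor. If serum fails and blockade is complete, make reciprocal marrow chimeras to separate a haematopoietic defect from one in follicular dendritic cells or other stroma.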